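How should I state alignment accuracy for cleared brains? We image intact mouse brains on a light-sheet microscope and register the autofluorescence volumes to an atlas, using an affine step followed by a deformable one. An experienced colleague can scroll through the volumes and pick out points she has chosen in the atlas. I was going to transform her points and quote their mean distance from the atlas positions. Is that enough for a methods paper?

That quantity is target registration error, and it measures your colleague together with your software. Finding a point by eye in a volume involves the same uncertain choices of plane and position as finding it in sections. Her error may be the larger part, and repeated sessions cannot uncover a consistent bias. Give both her and the software a volume whose true mapping you know.

1. Have her choose roughly 20 well-distributed atlas landmarks, each called a.
2. Resample the atlas at an orientation and plane spacing typical of your scans.
3. Apply a realistic random rotation and shift to the whole volume, add a deformation taken from your real registrations, and change the contrast. Keep every transform, so that you know the true volume-to-atlas mapping G.
4. Locate each landmark's true position s on the nearest image plane. Check that G sends it back to a within half the plane spacing.
5. Run both registration stages without retuning or supplying the true orientation. This gives T.
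6. Ask her to place marks h in the unregistered synthetic volume and in several real ones. She must find the planes herself, with transforms and results hidden.
7. Convert three 3D distances to micrometres. Her error is |G(h) − a|, the algorithm's is |T(s) − G(s)|, and the combined error is |T(h) − a|.

Publish all three distributions next to those from each real brain, stating that the real ones combine human and algorithm error. Real values close to her simulated error suggest that the evaluation cannot see anything finer. Much larger values call for a look at the overlays, where you may find misregistration or ambiguous structures. Subtracting her error will not give a trustworthy remainder, because both estimates are noisy and come from different conditions.

Describe the synthetic algorithm error as optimistic, since that volume is undamaged, shares the atlas's anatomy and contains only deformations your model can express. There is little evidence on how the balance varies among annotators and instruments, so rely on the ratio you measure yourself.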